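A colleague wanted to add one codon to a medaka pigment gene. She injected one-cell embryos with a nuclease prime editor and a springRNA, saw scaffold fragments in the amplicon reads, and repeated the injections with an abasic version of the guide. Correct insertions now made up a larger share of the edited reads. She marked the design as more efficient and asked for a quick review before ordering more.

Such data can arise when faulty products disappear from the edited total while exact ones stay level. In zebrafish embryos, abasic spacers curb scaffold copying without detectably adding exact alleles. She should therefore recalculate both groups as exact reads divided by all reads. If that figure is flat, she should try a pegRNA with a homology arm of about 13 nt, which typically gives severalfold more exact insertions in zebrafish. Medaka may differ, so she should sequence about ten individual embryos per design before placing a large order.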